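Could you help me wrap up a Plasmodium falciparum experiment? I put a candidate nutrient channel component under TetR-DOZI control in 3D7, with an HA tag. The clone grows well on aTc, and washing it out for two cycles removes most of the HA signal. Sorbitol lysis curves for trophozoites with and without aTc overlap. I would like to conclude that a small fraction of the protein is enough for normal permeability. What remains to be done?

Measure unmodified 3D7 first, because both cultures may be defective. Incomplete rescue by aTc or the tag can lower permeability despite healthy growth, and comparing the clone with itself cancels that loss.

Assay stage-matched parent and clone, each with and without aTc, after about four weeks off any blasticidin S. Take P = 1/lysis half-time, and divide each clone arm's P by the corresponding parental value, with confidence intervals. Your conclusion requires both ratios to be near one. If both are equally low, report an impaired line with no detectable effect of further depletion.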